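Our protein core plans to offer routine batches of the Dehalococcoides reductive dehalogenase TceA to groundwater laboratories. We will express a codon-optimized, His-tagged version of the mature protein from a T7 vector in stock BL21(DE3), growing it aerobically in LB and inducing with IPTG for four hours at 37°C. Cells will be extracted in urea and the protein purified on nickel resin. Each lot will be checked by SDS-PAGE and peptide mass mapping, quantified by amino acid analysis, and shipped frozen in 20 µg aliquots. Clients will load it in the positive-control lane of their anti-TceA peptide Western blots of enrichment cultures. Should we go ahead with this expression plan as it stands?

We should expect this system to make inactive TceA. The enzyme needs a corrinoid and two iron-sulfur clusters, BL21(DE3) cannot make corrinoids from scratch, and fast aerobic expression at 37°C will probably send the chain into inclusion bodies. Urea will unfold whatever remains. But our clients will denature it in SDS and probe it with an antibody raised against a peptide, so all we need to deliver is the right sequence. Inclusion bodies actually help us by concentrating the product and shielding it from proteases, and the His tag binds nickel in urea.

Could we make the right protein and still give someone a blank lane? Our construct lacks the Tat signal peptide, so an antibody against that leader would miss it. However, that antibody would also miss processed TceA in the cultures, making it an unlikely choice for this assay. Urea can also carbamylate lysines within an epitope, but modifying enough of them to erase the signal would take heating or prolonged exposure. Ordinary handling and frozen storage limit that, and substantial modification would show up in our mass maps as 43 Da additions.

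Next we ask whether the band could mislead. The tag adds roughly one or two kilodaltons to a protein of nearly sixty, so our control should run close to the native mature form. Any E. coli contaminants stay in the control lane, and SDS-PAGE will reveal serious impurity or truncation. Amino acid analysis gives us the quantity regardless of folding, and 20 µg supplies many lanes at nanogram loadings.

The missing cofactors and native fold therefore pose no real risk to this use, and our lot checks cover the plausible production faults. We should go ahead as planned.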